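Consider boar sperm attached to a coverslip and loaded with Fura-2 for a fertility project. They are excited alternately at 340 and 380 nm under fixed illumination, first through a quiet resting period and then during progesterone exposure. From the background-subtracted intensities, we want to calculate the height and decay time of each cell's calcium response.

At rest, fading gives F340(t) = F340(0)·exp(−k340·t) and F380(t) = F380(0)·exp(−k380·t). Division yields D(t) = a·exp(−bt), where b = k340 − k380. Fading therefore cancels only if the rates match. Otherwise, it leaves a rising or falling factor that no constant subtraction removes.

Estimating that factor requires resting calcium. Hence we fit D to the field-averaged ratio before progesterone, excluding the final frames, where calcium often remains high.

Because the factor also multiplies the response, we extrapolate it and divide it out: Rc(t) = R(t)·D(0)/D(t). Baselines, heights and decay times are then measured from Rc.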